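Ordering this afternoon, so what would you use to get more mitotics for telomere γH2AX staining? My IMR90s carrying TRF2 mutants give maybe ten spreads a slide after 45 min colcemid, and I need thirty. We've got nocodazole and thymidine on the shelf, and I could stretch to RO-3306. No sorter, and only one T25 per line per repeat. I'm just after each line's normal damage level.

I'd order nothing and extend colcemid to 2 h, which should take you from ten spreads to roughly 25. Stop there, because longer arrest itself produces telomeric γH2AX. Some TRF2 basic-domain mutants appear to lose protection within even 2 h, so take each line's normal damage level from untreated interphase nuclei. Better timing and recovery should supply the remaining spreads.

1. Split about 48 h before harvest, seeding a coverslip too and aiming for 50 to 70% confluence at collection, and feed about 24 h before. Use the youngest IMR90s you have.
2. Fix the coverslip untreated and score about 45 nuclei. Add 100 ng/ml colcemid to the flasks for exactly 2 h, staggering them.
3. Pool the medium, wash and trypsinised cells, since mitotics detach easily.
4. Resuspend gently, spin two or three slides per flask and combine their counts. Your thirty needn't come from one slide.

On the first run, compare wild type and your strongest mutant with your 45 min counts. If damage has risen, return to 45 min and score more slides. At either time, an excess over wild type seen only in spreads probably arose in mitosis.

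If mitotics are still too sparse, tap them off after colcemid and spin that whole fraction onto one spot. Nocodazole offers no advantage, and thymidine causes replication stress that can raise the baseline you want. RO-3306 (about 9 µM for 16 h, washed out into colcemid for 45 to 60 min) is a last resort, as it also needs checking against unsynchronised cells.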